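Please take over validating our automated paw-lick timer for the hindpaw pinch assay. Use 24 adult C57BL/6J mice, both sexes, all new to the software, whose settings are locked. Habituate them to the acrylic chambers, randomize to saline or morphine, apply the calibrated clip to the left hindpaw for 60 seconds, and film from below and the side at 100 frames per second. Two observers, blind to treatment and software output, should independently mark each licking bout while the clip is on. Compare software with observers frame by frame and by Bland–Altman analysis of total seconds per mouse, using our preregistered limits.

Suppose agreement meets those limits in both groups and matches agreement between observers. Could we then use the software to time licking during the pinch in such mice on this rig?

What matters here is whether the validation recordings represent the intended use, and whether the observers provide a fair reference. The strain, sexes, chambers, clip and cameras all match that use. The mice are new to the software and its settings are locked, so good agreement could not come from tuning to these animals.

Morphine changes more than licking. It can cause circling, a raised tail and altered posture, so software errors might differ between treatments and distort an apparent drug effect. However, agreement is required in each group separately, which tests that possibility directly. Morphine-treated mice may lick so little that agreement comes easily, but they still test for false detections during abnormal movement, while saline mice test the detection of real bouts.

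The clip could hide the paw or provoke biting that resembles licking. That would undermine a validation performed without it, but these observers score precisely the period when it is attached. Software and observers could still miss the same hidden contact, since they share the footage. Views from below and the side at 100 frames per second make substantial shared losses unlikely, and any remainder would equally limit the manual scoring being replaced.

Total times could also agree because missed bouts offset false detections. The frame-by-frame comparison would expose that. Conversely, abundant non-licking frames could flatter frame agreement, but Bland–Altman analysis of seconds per mouse would reveal meaningful bias or scatter in the quantity actually reported. Agreement between the two independent observers shows how much precision can reasonably be expected from the reference.

None of these risks remains large enough to justify a change, so the validation should go ahead as planned. If agreement meets the preregistered limits in both groups and matches that between observers, the software can be used with good confidence to time licking during the 60-second pinch in such mice on this rig.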